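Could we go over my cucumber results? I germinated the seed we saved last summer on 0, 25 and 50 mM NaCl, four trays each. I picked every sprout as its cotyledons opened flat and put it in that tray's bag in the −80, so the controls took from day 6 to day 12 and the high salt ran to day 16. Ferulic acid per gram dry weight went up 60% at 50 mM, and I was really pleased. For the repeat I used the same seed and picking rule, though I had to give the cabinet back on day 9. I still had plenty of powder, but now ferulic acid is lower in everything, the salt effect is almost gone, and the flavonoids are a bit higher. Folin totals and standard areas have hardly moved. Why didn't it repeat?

Most likely, stopping on day 9 changed which sprouts went into the bags. The first run included fast and slow seedlings, whereas the repeat kept only the fast ones. That cut off the last three days of the controls but the last seven at 50 mM. If late sprouts carry more ferulic acid and slightly less flavonoid, through seed differences or longer in the tray, you would get just this pattern. Folin totals can hide such shifts, and steady standards argue against the instrument.

Your 60% may therefore be real for the whole crop, but reflect salt delaying the sprouts as much as any direct effect. Compare sprout counts or total dry weights between runs: the repeat should be short, especially at 50 mM. Also extract old and new powders side by side. If the gap vanishes, preparation was responsible, particularly any hydrolysis step, since much ferulic acid is bound.

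Next time, book the cabinet for 18 days and keep your picking rule, but bag each tray separately for days 6 to 9, 10 to 12 and 13 onwards. Count, weigh and analyse each fraction. The early bags should reproduce your repeat, and the average weighted by dry mass should reproduce your original. Comparing salt levels within a window then shows whether salt does anything beyond delay. If space is tight, drop 25 mM rather than finishing early.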